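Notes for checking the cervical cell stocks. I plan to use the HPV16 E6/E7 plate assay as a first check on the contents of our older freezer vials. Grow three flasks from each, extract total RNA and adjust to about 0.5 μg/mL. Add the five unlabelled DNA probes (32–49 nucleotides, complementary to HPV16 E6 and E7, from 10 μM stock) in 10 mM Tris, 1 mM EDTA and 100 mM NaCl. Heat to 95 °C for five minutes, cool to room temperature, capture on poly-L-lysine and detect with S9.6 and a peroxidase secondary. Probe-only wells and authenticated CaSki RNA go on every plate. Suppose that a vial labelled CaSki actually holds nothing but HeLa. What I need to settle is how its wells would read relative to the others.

Let's follow what makes a well light up. Poly-L-lysine captures nucleic acids indiscriminately, so specificity comes from the probes forming RNA–DNA hybrids that S9.6 recognises. CaSki expresses HPV16 E6 and E7. HeLa also expresses E6 and E7, but from HPV18.

Could our probes pair with those transcripts anyway? Cooling to room temperature in 100 mM salt is not very stringent, so we should take that seriously. However, the two types share only roughly 50–60% of their nucleotides in these genes. A typical probe of 32–49 bases would face well over ten mismatches, breaking the pairing into short, unstable stretches. To approach the CaSki signal, several probes would need long, nearly perfect matches, which is unlikely. Chance pairing with human RNA should likewise be mostly short and weak, and aligning the five sequences would reveal any exception.

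We should also consider that S9.6 has some affinity for double-stranded RNA, including folded ribosomal RNA, which the probe-only wells lack. That could lift HeLa somewhat above those wells. But the RNA is dilute, the antibody prefers hybrids, and CaSki contributes the same background at equal loading. It would confuse the reading only if it made up most of the CaSki signal, which we could check by running CaSki RNA without probes.

So we expect the mislabelled vial's wells to read at or slightly above the probe-only wells, and clearly below authenticated CaSki and the genuine CaSki vials. That would flag the vial as lacking the expected HPV16 transcripts. It would not identify the cells as HeLa, for which we would need STR profiling.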